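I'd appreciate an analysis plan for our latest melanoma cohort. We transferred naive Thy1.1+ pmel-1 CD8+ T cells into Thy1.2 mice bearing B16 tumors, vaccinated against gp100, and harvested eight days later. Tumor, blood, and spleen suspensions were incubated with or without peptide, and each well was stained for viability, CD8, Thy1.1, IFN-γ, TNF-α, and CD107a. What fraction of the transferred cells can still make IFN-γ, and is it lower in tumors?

You can calculate that fraction directly. Such percentages become unreliable when tetramer staining supplies the denominator, since self-reactive cells in tumors can bind tetramer poorly and still respond to peptide. Your cells are identified by Thy1.1, whose detection does not depend on T cell receptor density or affinity. Responders and nonresponders are counted in the same well, so the producers really are a subset.

Gate on live, single Thy1.1+ CD8+ cells, leaving the CD8 boundary wide enough for activated cells that have dimmed. Divide the IFN-γ-positive events by all events in that gate and multiply by 100. Subtract the corresponding percentage from the well without peptide.

Do this for each tissue, and compare tumor with spleen using a paired analysis with the mouse as the unit. Show blood alongside them, and flag samples with too few donor events for a stable percentage.

Report the result as the percentage of transferred cells producing IFN-γ upon restimulation. Your IFN-γ intensity, TNF-α, and CD107a measurements will also show how vigorous those responses are.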